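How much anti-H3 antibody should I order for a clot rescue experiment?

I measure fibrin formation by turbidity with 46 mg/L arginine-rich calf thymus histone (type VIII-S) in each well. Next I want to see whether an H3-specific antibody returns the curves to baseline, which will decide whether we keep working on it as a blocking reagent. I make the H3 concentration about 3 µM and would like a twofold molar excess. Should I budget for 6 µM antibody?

Hold the order until you have changed the target reagent. Type VIII-S has long been called H3, but its name only describes amino acid content. You should anticipate mainly H4 and H2 variants, with H3 a minor ingredient. An excellent H3 blocker could leave those other proteins active, and you might abandon it for no good reason.

First, and above all, test the antibody against recombinant or individually purified H3. Establish that protein's own dose response, then calculate your antibody excess from the dose you select.

Second, keep the calf preparation only for asking about core histones as a group. Describe those wells as containing 46 mg/L mixed core histones, and note the lot.

Third, if you continue with it, get a tryptic LC-MS/MS analysis. Ask the facility to combine variants by family without counting any shared peptide twice. Finding little H3 is no reason to reject the digest. The ranking I gave comes from just one lab and may not hold across suppliers, so trust your own measurements if they differ.

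Fourth, confirm the proportions with purified standards on a quantitative immunoblot or 15% SDS-PAGE. Mass spectrometry can shortchange H3 because its tryptic peptides are so short.

Fifth, calculate each concentration in µM by multiplying its measured mass fraction by total mg/L and dividing by its mass in kDa. H3 is 15.3, H4 is 11.3, and H2A and H2B are about 14. Purely as an example, 10% H3 would give 0.10 × 46 ÷ 15.3, or 0.3 µM. Your intended twofold excess would then be twentyfold.

Finally, run matched clots with and without histone in your own buffer, including an antibody-only control. A familiar curve cannot authenticate the powder, since its effects on turbidity and fiber diameter vary for reasons that remain untested. If you later want to say that the antibody restores fiber thickness, you will need electron microscopy.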